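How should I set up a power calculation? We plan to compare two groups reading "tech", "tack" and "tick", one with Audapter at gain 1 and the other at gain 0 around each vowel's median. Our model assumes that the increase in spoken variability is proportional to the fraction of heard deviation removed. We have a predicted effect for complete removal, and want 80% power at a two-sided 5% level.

Best answer: Your effect size depends on a block being complete. Blocks often let a substantial share through, which shrinks the contrast with untreated controls. Cell biologists meet this when a viral protein supposedly inactivates the regulator p53, yet severe DNA damage still induces its targets, probably because some p53 escapes restraint.

Here the survivor would be heard deviation. You would overestimate the group difference, recruit too few people and risk missing a real effect.

Gain 0 in Audapter can remove only about half the measured deviation, probably because its estimates and filters are imperfect. Under your proportional model, that halves the effect and roughly quadruples the required sample. So pilot first, recording both microphone and headphones. Using an independent offline tracker, calculate R, mean heard deviation divided by mean produced deviation, for each speaker. Multiply your predicted effect by one minus the average R, and calculate power from that. Decide beforehand to exclude attenuation speakers whose R is 1 or more.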